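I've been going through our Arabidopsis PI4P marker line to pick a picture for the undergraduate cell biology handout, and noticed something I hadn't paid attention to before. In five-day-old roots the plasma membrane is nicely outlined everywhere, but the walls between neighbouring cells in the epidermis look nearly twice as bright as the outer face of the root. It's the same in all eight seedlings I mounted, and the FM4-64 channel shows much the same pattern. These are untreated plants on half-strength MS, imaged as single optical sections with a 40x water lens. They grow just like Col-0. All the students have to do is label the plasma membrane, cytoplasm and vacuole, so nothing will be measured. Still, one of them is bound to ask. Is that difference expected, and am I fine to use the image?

Yes, that's expected, and the image is fine to use. Where two cells meet, their two plasma membranes are separated by a wall too thin for your lens to resolve, so they merge into one line about twice as bright. The outer face has only one membrane. FM4-64 shows the same pattern for the same reason.

If a student asks, you could say, "Each cell has its own membrane, so between neighbours you're seeing two, with the cell wall sandwiched in between."

For the handout, point the plasma membrane label at the outer face, where it really is a single membrane, and choose elongated cells, where the large dark vacuole is easiest to recognise.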